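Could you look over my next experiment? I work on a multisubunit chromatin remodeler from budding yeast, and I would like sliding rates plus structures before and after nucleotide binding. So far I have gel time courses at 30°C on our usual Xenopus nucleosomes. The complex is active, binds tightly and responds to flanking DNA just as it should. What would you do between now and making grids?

I would make yeast nucleosomes before anything else. A proper response to flanking DNA can coexist with a badly underperforming substrate. Yeast INO80 shows that response on Xenopus histones, yet runs around 45-fold below its speed on yeast histones and looks the same with or without ATP analog.

If your complex is INO80, use yeast H2A, H2B and H3, and keep your frog H4. If it is something else, the effect needs measuring, and you should test that H4 shortcut against a little all-yeast octamer.

Next, get single-turnover rate constants for both substrates with identical DNA and saturating enzyme, for example 40 nM against 10 nM nucleosomes. If either finishes before you can sample it, reduce ATP to about 80 µM for both. Should a gap appear, locate it by swapping histones separately.

Finally, freeze the matched complex with and without nucleotide, classify the particles together, and see which condition fills each class. Don't reject good particles merely because a module has faded, since they could be your activated state.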